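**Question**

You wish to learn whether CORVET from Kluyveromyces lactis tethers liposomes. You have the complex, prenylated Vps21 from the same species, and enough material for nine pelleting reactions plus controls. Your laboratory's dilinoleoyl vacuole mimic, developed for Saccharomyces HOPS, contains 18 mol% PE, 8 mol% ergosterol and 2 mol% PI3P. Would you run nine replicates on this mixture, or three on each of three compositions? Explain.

**Model answer**

A species mismatch between Rab and tether is no concern, as both come from one yeast.

The first design, however, entrusts a yes-or-no decision to a single strength chosen for another target. A capable system below its threshold looks just like an incapable one, however often it is measured. Thus a stain validated on tumour cells with abundant cytokeratin overlooks most of those with little.

HOPS is the easily detected case here, and 2 mol% PI3P may leave the new complex at background, so that it is wrongly declared unable to tether.

I would use three compositions. Saccharomyces CORVET needs about 10 mol% PI3P, and even that fails in plain dilinoleoyl PC/PE. Whether the K. lactis complex shares these requirements is only a suspicion. To test its PI3P requirement, keep the full dilinoleoyl background and use 2, 5 and 10 mol% PI3P, with PC at 45.6, 42.6 and 37.6 respectively. Include buffer-only and Rab-free controls for each. If the suspicion is right, Rab-dependent tethering should emerge as PI3P rises.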